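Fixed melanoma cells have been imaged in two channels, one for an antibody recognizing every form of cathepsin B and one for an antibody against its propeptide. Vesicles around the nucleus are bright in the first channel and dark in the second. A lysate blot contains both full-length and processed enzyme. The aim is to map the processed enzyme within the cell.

Ordinarily one subtracts the channels, but this assumes that every propeptide is accessible. Let P be precursor, C cleaved protein, and a the accessible fraction of propeptide. With ideally matched signals, total staining is T = P + C and propeptide staining is S = aP. Therefore:

T − S = C + (1 − a)P.

Hidden precursor can thus leave a difference even when C is zero. To test this, identically stain cells showing only precursor on a reducing blot. If their vesicles also show the difference, leave the isoform unassigned.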